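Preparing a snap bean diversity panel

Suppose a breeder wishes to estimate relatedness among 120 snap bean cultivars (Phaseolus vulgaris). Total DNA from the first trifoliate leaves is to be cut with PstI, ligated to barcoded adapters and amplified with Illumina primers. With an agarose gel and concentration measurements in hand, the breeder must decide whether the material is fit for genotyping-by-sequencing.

Leaf extraction collects mitochondrial DNA along with nuclear DNA, and in these libraries the former can generate a dominant product near 90 bp. Partial primer annealing is the probable route, although a short ligated fragment remains possible. The band resembles dimer, yet replacing reagents leaves its source intact.

When the band depends on bean template, deplete organelle DNA by suspending ground leaf in buffer with 0.5% Triton X-100. Centrifuge for 10 minutes at 200 g and extract the pellet. With suitably long primers, anneal and extend at 72°C. Inspect the products, then excise 200 to 500 bp from 2.5% agarose.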